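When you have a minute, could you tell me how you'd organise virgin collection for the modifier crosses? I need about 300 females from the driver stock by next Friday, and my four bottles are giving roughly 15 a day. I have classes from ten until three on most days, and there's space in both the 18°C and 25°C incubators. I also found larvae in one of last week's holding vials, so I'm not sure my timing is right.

I'd collect twice daily, at about 9 am and 4 pm, keeping the bottles at 25°C by day and 18°C overnight. Females generally stay virgin for about eight hours at 25°C and 16 to 18 hours at 18°C, so this fits around your classes. Clear every adult each time. The overnight gap is near the limit, so move the afternoon collection towards five when you can. If you miss a collection, keep only pale females with a visible meconium, the dark spot in the abdomen.

Supply is your bigger problem, since 15 a day gives only 100 to 150 in seven to ten days. You need roughly ten to twelve equally productive bottles. New ones take about ten days to start emerging at 25°C, so they'll probably be too late, but set up six today as a backup, with around 20 females and 10 males each and some yeast. Meanwhile, ask around for driver bottles that already contain larvae or pupae. Folded tissue pushed into soggy food will save new flies from drowning.

The larvae mean that a female had mated or a male slipped in. A missed adult during clearing is the usual cause, followed by too long a gap, so check the food and walls for stragglers. Discard that vial and redo any crosses made from it. Hold new virgins in dated vials of 10 to 20 for three to four days at 25°C and check for larvae before use. Eggs alone are fine, as virgins lay them too. Then store them at 18°C. For last-minute collections, rely on the meconium.

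If you're still short, use three to five virgins per cross and split the crosses into two batches, each with its own controls. You could also cross driver males to modifier virgins if those stocks are producing well, provided nothing relevant is X-linked and maternal contribution doesn't matter.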